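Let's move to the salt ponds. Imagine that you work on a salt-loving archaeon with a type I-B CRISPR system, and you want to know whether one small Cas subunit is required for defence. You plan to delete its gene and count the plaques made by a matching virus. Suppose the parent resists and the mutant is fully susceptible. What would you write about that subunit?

Write "unresolved" for now. In E. coli type I-E, a weakened variant can give no plaque protection yet reduce target-plasmid transformation about tenfold. Your archaeon lies beyond that evidence, so ask it directly. Transform mutant and parent separately with an empty vector, a protospacer-plus-PAM target and an escape version whose single mutation abolishes targeting. Compare colonies per microgram within each strain, at least three times. You need the parent to restrict the target and escape to match empty. Then, if the mutant loses colonies only with the target, write that interference survives without the subunit.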